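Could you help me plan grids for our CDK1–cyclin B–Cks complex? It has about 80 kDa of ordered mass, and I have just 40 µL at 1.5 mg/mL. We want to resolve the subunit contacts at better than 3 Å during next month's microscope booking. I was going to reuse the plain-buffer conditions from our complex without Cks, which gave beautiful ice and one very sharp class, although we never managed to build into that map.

That single class suggests your earlier complex lay in one orientation, so plan for this relative to do likewise. Good ice will not supply missing views, tilting recovers only some, and detergent could exhaust your stock.

1. Order the 21-residue, five-lysine cryo-EM additive peptide now. It resembles cyclin B1's amino terminus.
2. Dilute your stock to 0.4 mg/mL with 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂, allowing for the additive. You will have 150 µL.
3. Split it on ice and give one portion 200 µM peptide. The evidence is slim, so the untreated portion is your test of whether it helps.
4. Freeze both on holey gold in your first session.
5. Before the booking, refine at least 500 movies from each in 3D, comparing angular coverage and directional resolution. Keep only grids giving diverse views and unsmeared density.
6. Allow tens of thousands of movies, and examine unexplained density for bound peptide.

If one view still dominates, consider deleting flexible regions before turning to detergent or tilt.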